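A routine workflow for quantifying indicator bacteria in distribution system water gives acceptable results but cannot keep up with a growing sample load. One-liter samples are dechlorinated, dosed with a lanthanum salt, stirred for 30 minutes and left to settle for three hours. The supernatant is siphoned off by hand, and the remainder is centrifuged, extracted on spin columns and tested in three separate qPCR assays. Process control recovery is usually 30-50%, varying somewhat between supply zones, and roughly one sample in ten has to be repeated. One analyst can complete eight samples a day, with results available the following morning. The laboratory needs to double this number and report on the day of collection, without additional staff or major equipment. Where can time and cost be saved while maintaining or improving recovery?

The biggest savings are in settling time and the three separate assays. I would make these changes in order:

1. Shorten the settling. Compare 30, 60 and 180 minutes, after one minute of rapid mixing and 10-15 minutes of slow stirring. If your centrifuge takes large bottles, try spinning the floc directly at about 3,000 g for 10 minutes.
2. Multiplex the assays with probes, including the process control if channels allow. This cuts reactions by about two thirds, but confirm that weak targets survive alongside strong ones.
3. Run two staggered batches of eight, aspirating with a pump and fixed-height tube, and finish with one afternoon plate.
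4. Reduce repeats by finding where they fail. Zone differences may reflect alkalinity or phosphate, so jar-test dose and buffering on fresh, non-autoclaved water from the worst zone. Compare 0, 10 and 20 mM sodium bicarbonate (20 mM is 1.68 g/L), added before 0.2 mM lanthanum chloride. This can improve capture in tap water where adjusting pH between 7 and 9 does not, but check each indicator, as the gain varies by species. Dissolving the floc in EDTA before lysis may also improve recovery, since lanthanum binds DNA.

Also trial 0.2-0.45 µm membrane filtration with direct bead beating. A liter of distribution water often filters in 10-20 minutes, so if you have a manifold and the water doesn't clog, this could replace flocculation entirely.

Validate on about 20 split samples across zones, including low-level spikes, and accept changes that match your current recovery and detection limit. With samples in by 9:00, reporting 16 by late afternoon is realistic.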